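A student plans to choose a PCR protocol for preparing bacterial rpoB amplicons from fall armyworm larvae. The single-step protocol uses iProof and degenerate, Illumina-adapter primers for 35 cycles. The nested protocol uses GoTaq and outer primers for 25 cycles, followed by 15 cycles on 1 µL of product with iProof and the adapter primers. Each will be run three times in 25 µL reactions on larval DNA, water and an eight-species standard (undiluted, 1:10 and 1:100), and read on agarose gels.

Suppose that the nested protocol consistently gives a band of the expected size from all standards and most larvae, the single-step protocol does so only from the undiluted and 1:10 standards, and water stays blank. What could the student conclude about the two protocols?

The obvious reading is that the nested protocol is more sensitive. It detects the standard at a tenfold greater dilution and amplifies larval samples that the single-step protocol cannot, while the blank water argues against reagent contamination.

Could this merely reflect 40 cycles against 35? Five extra cycles give at most 32-fold more product, but transferring only 1 µL into a new 25 µL reaction dilutes it 25-fold. The net gain is about 1.3-fold at perfect efficiency, and none at realistic efficiencies, so cycle count alone is a poor explanation. More plausible contributors are better initial priming without adapter tails, the different polymerase, fresh reagents, and dilution of host DNA and inhibitors before the second round. The experiment does not separate these, but all are part of the protocol being chosen.

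The obvious reading therefore holds. As run, the nested protocol detects less template, by roughly one tenfold dilution step or more, and it is the one the student should use to prepare rpoB amplicons from these larvae.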